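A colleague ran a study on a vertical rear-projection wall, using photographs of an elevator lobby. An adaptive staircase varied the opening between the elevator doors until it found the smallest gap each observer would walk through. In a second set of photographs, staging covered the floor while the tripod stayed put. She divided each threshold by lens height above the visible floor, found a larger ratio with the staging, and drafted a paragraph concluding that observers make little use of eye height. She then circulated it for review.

The thresholds are usable, but the conclusion depends on an unmeasured denominator. Lens height above the floor represents experienced eye height only if observers locate their eye level at the vanishing point. They can place it well above or below, so no standard correction will help. More seriously, perceived eye level can follow a floor upward and cancel perhaps a quarter to a half of the rise. Her ratio could then increase even if observers scaled perfectly to the height they experienced.

She should bring the same observers back and proceed as follows.

1. Project each lobby with the original posture and viewing geometry, holding the opening at one width, such as 90 cm.
2. Have observers move a thin horizontal line to where their eye level seems to be in the lobby.
3. Average six to ten settings per observer and lobby, half starting at the top and half at the bottom. Randomize scene order, and include a blank screen to reveal biases unrelated to the photographs.
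4. Measure h on the screen, from the base of the opening in that condition up to the mean setting. Calculate subjective eye height as H = hD/d, where D is the simulated door distance and d is the viewing distance to the wall.
5. Log each setting's offset from the vanishing point separately, since eye level may rise even while H falls.
6. Divide each observer's threshold by their own H for that lobby.

The revision should show subjective and geometric ratios side by side, with confidence intervals on their within-observer changes. It should also divide the proportional change in threshold by the proportional change in each eye height, where one means full scaling. Support for subjective scaling is still limited, so she should not presume the new ratio will be constant. Any leftover difference might reflect other size cues, including the staging's texture.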